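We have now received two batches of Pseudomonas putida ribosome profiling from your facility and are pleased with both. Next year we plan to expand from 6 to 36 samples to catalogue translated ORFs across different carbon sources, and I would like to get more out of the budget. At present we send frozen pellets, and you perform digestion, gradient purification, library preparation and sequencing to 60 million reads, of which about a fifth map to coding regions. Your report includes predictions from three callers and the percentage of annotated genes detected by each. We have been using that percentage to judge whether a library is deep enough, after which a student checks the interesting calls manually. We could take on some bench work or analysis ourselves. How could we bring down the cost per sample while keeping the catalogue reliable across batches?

The best saving is probably fewer wasted reads, since only 12 million of your 60 million map to coding regions.

1. Subsample your existing libraries to 10, 20, 30 and 45 million reads and rerun the callers. Choose the depth where recovery of reproducible novel, short and weakly expressed ORFs levels off. The percentage of annotated genes detected can plateau earlier and ignores false positives. Ask us how it is counted, too, because some callers, notably Ribo-TISH, often report short fragments inside bacterial genes, which inflate it if any overlap or a shared stop counts. Require the call and gene to cover at least 70% of each other, using the same rule for every batch.
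2. Check what the other reads are. If rRNA dominates, pilot custom depletion oligos against the commonest fragments. Reaching 40% coding reads would halve the sequencing needed.
3. Ask us for an itemised quote with batched library preparation. If bench work dominates, try digestion and sucrose cushions yourselves, comparing two split samples against our gradients first. Keep gradients if extra contamination cancels the saving.
4. Run the analysis yourselves with fixed versions and thresholds. Require support in two biological replicates, and give your student written criteria for reviewing novel calls.
5. Spread each carbon source's replicates across batches, keep harvesting identical, and include an aliquot of one large reference culture in each batch to reveal drift.

Start with the subsampling, which needs no new material. If you only need a catalogue, duplicates of twelve carbon sources would also cut 36 libraries to 24, but keep triplicates for quantitative comparisons.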